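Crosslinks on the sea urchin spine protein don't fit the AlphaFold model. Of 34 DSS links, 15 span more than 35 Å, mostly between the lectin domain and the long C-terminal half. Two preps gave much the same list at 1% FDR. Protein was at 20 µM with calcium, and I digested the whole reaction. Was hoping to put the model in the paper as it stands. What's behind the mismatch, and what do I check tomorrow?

My first suspect is crosslinking between molecules. Sea urchin spine and spicule matrix proteins tend to self-associate, especially with calcium, and digesting the whole reaction at 20 µM mixes those links with the intramolecular ones.

Close behind is that the C-terminal half has no fixed position. These regions are often repetitive and disordered, so AlphaFold's placement may be arbitrary while DSS captures transient contacts. Both effects could be operating. False identifications won't plausibly explain 15 of 34 reproducible links, although repeated peptides can be assigned to the wrong position.

Tomorrow I'd do the following, in order:

- Check pLDDT and predicted aligned error (PAE). Low pLDDT in the tail, or PAE above about 15 to 20 Å between the halves, means the model makes no real claim about those distances. Score the links within the lectin domain separately, against about 30 Å between alpha carbons.
- Search your existing data for links joining a residue to itself or joining overlapping peptides. These show self-association, provided the sequence occurs only once in the protein. Remap any ambiguous repeat peptides to their shortest distance.
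- Crosslink at 2, 5 and 20 µM, with calcium or EDTA, and run SDS-PAGE beside an uncrosslinked control. Look for ladders and material stuck in the wells.
- Digest the monomer band separately from the higher bands. Long links that appear only in oligomers are probably intermolecular, while those persisting in the monomer point to flexibility or a different arrangement.

If that is inconclusive, SEC-MALS with and without calcium will show whether it assembles. For recombinant protein, the decisive test is to crosslink a 1:1 mix of unlabelled and 15N-labelled material, since mixed-label links must be intermolecular.

If the long links persist in the monomer and the tail is a low-complexity repeat modelled as coil, check its alignment depth, since ColabFold's default search can leave such repeats almost unaligned. If it is thin, predict again with a Jackhmmer alignment and score any new candidate fold against your links, though the tail may really be disordered.

I wouldn't publish the model as a validated full-length structure. If the lectin domain satisfies its own links, you can show it coloured by pLDDT alongside the PAE plot, mark the tail's position as undetermined, and report all 34 links.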